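**What else disappears when you leave a reagent out?**

In cultures of human immune cells, an antibody used to identify one cell type can also stain cells that barely make its target, probably through a receptor that grips antibodies in general. A control without the antibody loses both kinds of binding, so the false staining passes as real.

A transport protein in negatively charged lipid vesicles can stop working when calcium is withdrawn from a low-salt buffer. This resembles calcium regulation, but magnesium supports transport just as well. The membranes probably need doubly charged ions, and either kind will do.

Both controls remove a general property together with the specific one, and so exaggerate the specific effect.

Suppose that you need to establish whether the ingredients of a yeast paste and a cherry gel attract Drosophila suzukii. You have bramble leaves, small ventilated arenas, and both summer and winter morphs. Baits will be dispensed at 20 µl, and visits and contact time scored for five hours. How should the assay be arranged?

A bait also has general properties, being a moist, visible, lasting object, and a control without them hands their effect to the recipe. Visits to the object correspond to the antibody's stray binding. These flies visit and linger at plain agar far more than at water, sometimes about as much as at bait, so a water blank can flatter both products. Stray antibody binding can be blocked, but here the cue is unknown, and you need a substitute, as magnesium is for calcium.

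1. Make blanks from agar and water only. Try 1–2%, and confirm without flies that they stay raised and bait-sized for five hours.
2. Dispense 20 µl warm, without scalding the leaf.
3. Offer two droplets on opposite leaflets, with sides randomised and separate drinking water.
4. For each morph, run each bait against agar and against the other bait. Run agar against water to measure the blank's own effect.
5. Analyse each pairing separately, and report bait-to-agar ratios with confidence intervals, using arenas as replicates.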